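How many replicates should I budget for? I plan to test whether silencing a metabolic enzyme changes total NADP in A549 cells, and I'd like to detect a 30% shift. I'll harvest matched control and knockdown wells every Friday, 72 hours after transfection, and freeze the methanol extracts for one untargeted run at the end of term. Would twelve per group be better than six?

**Best answer.** Before counting wells, look at the gap between harvest and measurement. Unstable material keeps changing through such a gap, and repetition just measures the changed material more precisely. Neutrophils in refrigerated cattle blood start dying within hours, so bleeding more cows won't make evening samples represent fresh ones.

Your perishable items are NADP+ and NADPH, which probably degrade and interconvert during generic extraction and storage. Silencing can alter the extract, for instance by depleting glutathione, so even wells harvested together may lose different amounts. Untargeted profiling can show a rise where the pool fell, and there's no known rule for which way it errs. Twelve replicates could merely make you surer of a wrong answer.

Start with about five fresh wells per group, plus wells for protein and spike recovery, and schedule targeted LC-MS on the harvest day. Give them three minutes on ice in 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, then neutralise with 9 µL of 15% ammonium bicarbonate per 100 µL. Calibrate each form separately. Let that assay's scatter set your final number, and check the direction against related metabolites in your end-of-term panel.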